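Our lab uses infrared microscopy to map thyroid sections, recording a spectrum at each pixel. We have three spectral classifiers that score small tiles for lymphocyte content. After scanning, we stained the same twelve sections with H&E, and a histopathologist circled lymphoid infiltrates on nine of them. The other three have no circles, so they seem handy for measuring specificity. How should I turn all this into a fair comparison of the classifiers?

**Best answer:** Start by treating every uncircled tile as unverified, including those on the three blank sections. Someone circling regions can pass over a whole dense infiltrate. A classifier that detects it loses specificity, while one that misses it looks cleaner. Blinded regrading with controls helps you tell which is happening.

1. Display the spectral scores beside an H&E lymphocyte detector's output, averaged over each tile by pixel overlap. Be suspicious where both are high outside the circles.
2. For each classifier and section, take uncircled tiles scoring above Q3 + 1.5 × IQR, where Q3 is the upper quartile and IQR is the interquartile range. Merge the lists so that no classifier gets special treatment.
3. Mix in the same number of random other tiles, plus some circled tiles. These show how your reader grades background tissue and accepted infiltrates.
4. Give shuffled, tile-sized H&E crops to a different pathologist, hiding the scores and groups. Ask for low, middle, or high infiltration, coded 1 to 3. Decide beforehand which grades count as positive.
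5. Run a one-sided rank-sum test of whether candidates outgrade random tiles. If they do, and they resemble circled tiles, the circles probably left infiltrates out. A nonsignificant difference from circled tiles does not prove equivalence. If candidates resemble random tiles, suspect real classifier errors.
6. Score the classifiers with the original labels, with individually reviewed tiles corrected, and with disputed tiles dropped. If the order changes, the comparison is unresolved.

If you cannot find a reader, flag the suspect sections and report the analysis with disputed tiles dropped. Never change a label on spectral predictions alone.

There is little evidence on how often outlines are incomplete, so your own review is the guide. It can still overlook infiltrates that all three classifiers miss, for which an independent lymphocyte stain is the better check.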